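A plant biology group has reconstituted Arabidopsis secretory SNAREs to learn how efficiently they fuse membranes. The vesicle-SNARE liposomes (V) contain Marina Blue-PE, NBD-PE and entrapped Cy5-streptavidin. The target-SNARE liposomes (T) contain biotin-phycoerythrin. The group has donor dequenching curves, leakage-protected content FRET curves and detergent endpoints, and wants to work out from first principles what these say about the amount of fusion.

Start with the lipid signal. At dye density x, FRET efficiency is E(x) = 1 − F/F₀, where F and F₀ are donor intensities before and after detergent, corrected for dilution. Fusion with one equal-sized partner halves x, so the baseline-subtracted, normalized signal is [E(x) − E(x/2)]/E(x). At 1.5 mol%, that is roughly 15–20%, whichever partner held the dyes. If dye also leaves V without fusion, however, labeling V inflates the signal.

Now consider contents. Pairwise fusion gives the same probe ratio either way. But if one V fuses with two Ts, the product has one Cy5-streptavidin per two phycoerythrins. Reversed loading gives the opposite ratio and less signal from identical fusion, with no leakage involved.

These mechanisms are unproven, but they show that a single orientation cannot establish fusion extent, however often it is repeated. The procedure follows.

1. Give V1 and T2 1.5 mol% of each dye plus Cy5-streptavidin. Give T1 and V2 biotin-phycoerythrin.
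2. Begin at 1:600 protein:lipid and 0.25 mM lipid per population, loading each content probe at 4 µM.
3. Match corresponding batches for lipid concentration, protein incorporation, size and spectra with and without detergent.
4. Compare V1 + T1 with V2 + T2 in every condition across independent preparations. Add 5 µM unlabeled streptavidin outside, omitting it for content detergent calibration.
5. Include an efficient reference reaction if one is available.
6. Measure E at several densities in both membranes.
7. Titrate each content probe against the other, expecting Cy5-streptavidin to saturate near 1:1 and phycoerythrin to keep adding signal beyond that.

Report each orientation. If they differ beyond preparation variability, neither they nor their average gives the fusion extent. Agreement supports fusion when backed by content mixing and calibration. Lipid asymmetry is known for neuronal and yeast vacuolar SNAREs, while content evidence covers one probe pair with neuronal SNAREs, so the plant system needs its own measurement.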